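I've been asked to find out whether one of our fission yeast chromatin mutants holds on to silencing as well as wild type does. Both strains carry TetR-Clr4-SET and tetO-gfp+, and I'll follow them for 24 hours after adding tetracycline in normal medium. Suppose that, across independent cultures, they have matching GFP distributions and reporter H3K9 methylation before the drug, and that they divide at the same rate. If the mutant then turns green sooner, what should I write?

The match before tetracycline is what matters here. With git3Δ or low glucose, this reporter is already less silenced before release, so the later curve cannot be read simply as memory. My mutant would start with wild-type expression and methylation, and equal division rates mean equal opportunities for replication to dilute the marks. I can therefore read its curve in the usual way. I'll keep the cytometer settings and size gate fixed, plot the GFP-off fraction against time, and report a reproducibly faster decline as weaker inheritance of silencing.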